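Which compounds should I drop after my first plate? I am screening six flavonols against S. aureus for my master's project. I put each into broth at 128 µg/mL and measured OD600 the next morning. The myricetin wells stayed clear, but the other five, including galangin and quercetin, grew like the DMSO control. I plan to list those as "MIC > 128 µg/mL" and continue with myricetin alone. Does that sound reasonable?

Retest all six in twofold steps from 8 to 512 µg/mL, and read every well before dropping any. Certain flavonols can stop S. aureus at one concentration yet allow growth at two to four times that amount. Your plate could have missed an MIC of 32. Others need more than 128, and myricetin can kill at high doses without regrowth, so it is no guide to the rest.

Keep DMSO constant and prepare a cell-free blank for each dose. Inhibition, in percent, is 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Keep anything reaching about 50% at any dose, then run 2–512 µg/mL. Report the lowest concentration that reproducibly prevents growth, plus any higher ones that allow it.

The evidence for these reversals is narrow and labs disagree, so check any in your strain by repeating the series with hourly OD600 readings for 24 hours.

For now, your five entries should read "no inhibition at 128 µg/mL; MIC not determined," with the incubation time added.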